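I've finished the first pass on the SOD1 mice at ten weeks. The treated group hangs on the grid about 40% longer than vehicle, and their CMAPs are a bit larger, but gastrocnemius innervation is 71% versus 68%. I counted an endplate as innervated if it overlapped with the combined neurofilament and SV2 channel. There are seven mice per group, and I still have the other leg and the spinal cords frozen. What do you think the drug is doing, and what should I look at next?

My best bet is that the drug improves how the surviving junctions or muscle work, with little effect on the number of endplates contacted. However, 71% versus 68% in seven mice per group doesn't exclude modest protection, and your scoring counts a barely touched endplate the same as a fully covered one.

I would work in this order.

1. Rescore your existing images blind as fully, partially or not innervated, and measure the fraction of each endplate covered by nerve. Aim for at least 100 endplates per mouse from matched regions, because denervation varies across gastrocnemius. More complete coverage would suggest that the drug preserves terminals.
2. Check the functional result against body weight, sex and litter, using the mouse as the unit. Lighter mice hang longer, and CMAP amplitude depends on electrode placement and temperature. Check transgene copy number too, since a drop delays disease.
3. Stain the other leg with SV2 or synaptophysin in a separate channel from neurofilament, alongside bungarotoxin. Neurofilament can remain over an endplate that has lost its functional terminal. Look for sprouts as well, since reinnervation can conceal denervation. Longitudinal sections of 30 to 40 µm work well.
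4. Reserve part of that muscle for transverse sections before cutting, and stain for laminin and fibre type. Larger fibres, particularly IIb, could explain both better hanging and larger CMAPs.
5. Leave the cords until last. Motor neuron loss is usually modest at ten weeks in high copy G93A mice, so equal ChAT counts would tell you little. Iba1, GFAP and misfolded SOD1 may be more informative, depending on the drug's target.

If coverage and fibre size both match, test transmission in the next cohort with repetitive nerve stimulation at 3 to 50 Hz, plus muscle force and motor unit estimates. Less decrement would support better transmission. Include wild types and a later time point, around 14 to 16 weeks, to see whether the benefit lasts.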